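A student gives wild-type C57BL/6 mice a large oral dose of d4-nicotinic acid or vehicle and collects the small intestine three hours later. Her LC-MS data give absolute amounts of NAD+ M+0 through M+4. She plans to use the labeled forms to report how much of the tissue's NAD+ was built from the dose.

**1. When would counting labeled NAD+ miss most of a response to nicotinic acid?**

It can do so when NAD synthetase is blocked. The ring then cannot finish its usual route, but BST1 can exchange the base of accumulated nicotinic acid riboside for unlabeled nicotinamide. The NAD+ that follows carries no tracer and shows up only as a rise in unlabeled and total amounts over vehicle.

**2. Does that concern change this student's plan?**

No. Her mice are wild types with working synthetase. The Preiss–Handler pathway carries the ring through to NAD+, so the label captures the main response. She should count labeled NAD+ as planned.

**3. How should she calculate her answer?**

She should correct for natural abundance, add M+1 through M+4 for each mouse, and report the mean per tissue mass with a confidence interval. Dividing each sum by that mouse's total NAD+ gives the labeled fraction. Vehicle samples provide the background check. Most label should appear at M+3, because redox cycling removes one of the four deuteriums.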